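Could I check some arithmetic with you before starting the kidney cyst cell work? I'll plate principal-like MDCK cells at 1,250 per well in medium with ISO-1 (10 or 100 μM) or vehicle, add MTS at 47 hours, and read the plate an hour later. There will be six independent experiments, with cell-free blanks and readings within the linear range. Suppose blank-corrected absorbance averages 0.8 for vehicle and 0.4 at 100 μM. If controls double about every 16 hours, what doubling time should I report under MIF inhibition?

Let's do the arithmetic first. In 48 hours, controls double three times, taking 1,250 cells to about 10,000. Half the signal implies about 5,000 cells, or two doublings, which gives 24 hours each.

That calculation was built for freely growing cells with equal starting numbers and constant dye reduction per cell. MDCK cells are adherent and contact-inhibited, so do they qualify? Assuming a 96-well plate, 10,000 cells is roughly 30,000 per square centimetre, still short of a packed monolayer, so crowding should matter little.

Since ISO-1 is present at seeding, we should also consider attachment. To explain the whole difference, it would have to halve the number of cells that establish. MDCK cells attach readily, and we have no wash to remove slow settlers, so that seems unlikely. A 10% loss would only move our estimate to about 22 hours.

Finally, MTS measures reducing activity, which ISO-1 might alter. Again, erasing the effect would take a halving per cell, and nothing here suggests that, although a smaller shift would move the estimate by a few hours. Early and final nuclear counts would check both assumptions if we need a precise rate.

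We should report an apparent doubling time of about 24 hours at 100 μM ISO-1, against 16 hours for vehicle, which is a one-third lower net growth rate. We should label it as MTS-derived, assuming exponential growth and equal starting numbers, and attribute it to ISO-1 treatment, since this assay alone doesn't establish MIF specificity.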